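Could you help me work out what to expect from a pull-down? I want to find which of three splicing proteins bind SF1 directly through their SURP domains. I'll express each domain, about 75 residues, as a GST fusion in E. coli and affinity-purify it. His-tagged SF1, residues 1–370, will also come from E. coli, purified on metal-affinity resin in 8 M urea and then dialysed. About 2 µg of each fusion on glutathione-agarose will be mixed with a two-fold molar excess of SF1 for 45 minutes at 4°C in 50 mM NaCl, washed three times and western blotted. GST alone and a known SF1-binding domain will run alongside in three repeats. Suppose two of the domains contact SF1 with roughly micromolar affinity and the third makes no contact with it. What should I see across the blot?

Let's start with amounts. Each fusion is roughly 35 kDa, so we have about 60 pmol of bait and 120 pmol of SF1. In an assumed 300 µl, micromolar binding captures roughly 10–15 pmol, or around 500 ng.

Now suppose our controls look fine but our assignments are wrong. We could have lost a real binder during washing, since it may dissociate faster than the positive control. However, retaining just 1–2% leaves 5–10 ng, normally enough for a western. Low salt and rebinding within the beads help, so quick, cold washes should preserve a signal.

Alternatively, bacterial RNA could bridge SF1 to the non-binder, which GST alone wouldn't reveal. We would need RNA to survive purification and bind both partners. Purification in 8 M urea unfolds SF1's RNA-binding domain and should remove most of its cargo. The bait could bring some RNA, but an isolated SURP domain is an unlikely high-affinity RNA carrier. Bridging is therefore improbable.

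Finally, dialysed SF1 could aggregate and settle with the beads. That should also appear with GST alone, so our controls can see it.

We should therefore see SF1, at roughly 40–45 kDa, in the known-binder lane and the two interacting-domain lanes, probably as a small fraction of the input. The third domain should resemble GST alone, blank or faint. That pattern supports direct binding by the two domains, although their band intensities won't reliably rank their affinities.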